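Dear student,

A fisheries analyst who sees fewer sightings far from the survey line naturally assumes that fish were missed. Yet spotters may simply be lumping distant schools together. Each entry then holds more fish, and correcting for the supposed losses inflates the estimate.

Someone measuring purified gene delivery particles can be similarly misled. The particles cluster, probably through sugars on their coats, and light scattering reports each cluster as one oversized particle. Both people have mistaken a party for a lone traveller. Now consider your proposal.

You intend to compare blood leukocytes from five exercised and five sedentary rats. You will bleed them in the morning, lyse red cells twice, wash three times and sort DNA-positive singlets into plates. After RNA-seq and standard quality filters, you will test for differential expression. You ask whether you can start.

Your wells, like those sightings, will credit everything inside them to one occupant. A DNA gate cannot exclude a red cell tucked beside a leukocyte, and its globin would use up reads. If carryover differed between groups, you might blame exercise for raising globin and suppressing other genes.

In mouse blood prepared this way, about 40% of passing wells can contain globin, probably from such companions. For rats that is only a suspicion, so run a pilot plate with some no-cell wells first. Average log(normalised counts per million + 1) over the adult haemoglobin genes in each well. Separate tiers would suggest co-sorted cells, while an even background shared by the blanks would suggest free RNA. If you find tiers, keep the well-covered leukocytes, add tier as a covariate, and check that the exercise effects hold in wells without globin.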